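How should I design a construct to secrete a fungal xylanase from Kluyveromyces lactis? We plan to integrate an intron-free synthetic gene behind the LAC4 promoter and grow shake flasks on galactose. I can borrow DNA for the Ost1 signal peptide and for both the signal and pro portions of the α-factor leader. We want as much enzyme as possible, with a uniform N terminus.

Best answer: The familiar worry with fungal genes is faulty splicing in yeast, but yours has no introns. The harder matter is that you are choosing among modules whose merits were established in other combinations. A module that helps by compensating for a weak neighbour can become useless, or harmful, when that neighbour is replaced.

Superfolder GFP illustrates this. The α-factor signal works posttranslationally and delivers it poorly to the endoplasmic reticulum, and the pro region compensates. Substitute cotranslational Ost1 and that benefit disappears. Export is still faster with the pro region, but in wild-type Saccharomyces cerevisiae this gains nothing, probably because bulk flow suffices. The hybrid actually secretes less than Ost1 alone, with more lost to the vacuole through Vps10. In Pichia pastoris, the same hybrid performs well.

Combining your most attractive parts might thus cost you enzyme. That is only a suspicion for xylanase in K. lactis, since results are mixed across labs and proteins.

Settle it with three constructs: Ost1 fused directly to the mature enzyme, Ost1 plus the pro region, and the complete α-factor leader. Remove the enzyme's native signal from each, and preserve the leader's cleavage sites. Select single-copy integrants, grow them side by side at your production expression level, and immunoblot medium and cells. Direct Ost1 fusions tend to be cut more cleanly, and the strongest band may contain incompletely processed enzyme, so check each product by mass spectrometry before picking one.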